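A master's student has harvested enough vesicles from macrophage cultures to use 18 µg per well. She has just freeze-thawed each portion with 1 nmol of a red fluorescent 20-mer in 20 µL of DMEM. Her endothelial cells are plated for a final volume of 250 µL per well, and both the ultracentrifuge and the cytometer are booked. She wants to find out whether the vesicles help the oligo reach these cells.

Pipette each entire mixture onto the cells, and compare it with oligo alone.

Question 1: Why not pellet the vesicles first?

Answer: Spinning down so few vesicles even once can cost nearly all their oligo signal, and she has not checked her recovery.

Question 2: What goes into the control?

Answer: It gets the full 1 nmol in DMEM without vesicles, giving 4 µM, just like the test well.

Question 3: How does she calculate the vesicles' effect?

Answer: She washes the cells after four hours and takes test fluorescence minus control fluorescence.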